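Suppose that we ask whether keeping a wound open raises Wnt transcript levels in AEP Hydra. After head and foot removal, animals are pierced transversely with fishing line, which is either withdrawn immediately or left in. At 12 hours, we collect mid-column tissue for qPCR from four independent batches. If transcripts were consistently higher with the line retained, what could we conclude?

The obvious worry is that amputation itself induces Wnt genes, but both groups receive the same cuts. A subtler concern is that transcription comes early, and early events exaggerate success when the claim concerns something further downstream. AEP does induce Wnt genes without forming the ectopic heads that Basel and 105 produce. Even responsive strains make few aboral heads until the regenerating oral end is removed again.

Our question, however, ends at transcription. These animals would almost certainly never have grown an extra head, but that cannot change how much RNA they held at 12 hours. Analyse the qPCR normally, with batches as replicates, and conclude that prolonged wounding raises Wnt transcript levels in AEP.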